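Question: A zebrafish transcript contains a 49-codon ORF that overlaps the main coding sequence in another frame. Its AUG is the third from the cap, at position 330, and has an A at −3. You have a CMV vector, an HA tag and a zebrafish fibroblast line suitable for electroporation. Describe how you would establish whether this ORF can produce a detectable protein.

Model answer: Testing an embedded element means choosing where it ends. If its activity relies on sequence beyond the recognised motif, a close-cropped clone will report the effect of the cropping. Here the favourable −3 base invites us to discard the preceding sequence, and a negative blot might then wrongly be taken to show that the ORF is noncoding.

Human ribosomes can scan past an internal ORF given only its Kozak context, leaving no detectable product. Native upstream sequence can help more than its AUGs hinder. This unexplained behaviour is known from one gene, so it needs checking in fish.

I would clone the tagged ORF with three leaders: Kozak context alone, the complete native sequence, and the native sequence with both earlier AUGs mutated. Everything downstream would be identical. I would electroporate the plasmids and assay both protein and mRNA, avoiding RNA delivery, which can reduce the leader's advantage, and extracts, which can reverse it. I would accept a band only if mutating the ORF's start removed it.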